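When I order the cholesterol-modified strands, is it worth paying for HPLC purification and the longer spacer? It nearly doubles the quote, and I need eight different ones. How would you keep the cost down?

I'd pay for HPLC, because unmodified strands compete for binding sites, and for a TEG spacer, which helps cholesterol reach the membrane. Anything longer is rarely necessary. The big saving is ordering fewer modified sequences.

1. Extend your eight ordinary strands with the same roughly 20-base handle and buy one complementary cholesterol strand. The extensions can usually be just desalted. Check which end needs the cholesterol for your geometry.
2. Order the smallest scale that covers your needs, comparing guaranteed yields. Ask about 3′ cholesterol, which is often cheaper.
3. If anchors must sit tight against the structure or be individually addressable, you'll need separate strands. Test one or two before buying all eight, and ask for a bulk quote.

Freeze aliquots in low-binding tubes, since these strands stick to plastic.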